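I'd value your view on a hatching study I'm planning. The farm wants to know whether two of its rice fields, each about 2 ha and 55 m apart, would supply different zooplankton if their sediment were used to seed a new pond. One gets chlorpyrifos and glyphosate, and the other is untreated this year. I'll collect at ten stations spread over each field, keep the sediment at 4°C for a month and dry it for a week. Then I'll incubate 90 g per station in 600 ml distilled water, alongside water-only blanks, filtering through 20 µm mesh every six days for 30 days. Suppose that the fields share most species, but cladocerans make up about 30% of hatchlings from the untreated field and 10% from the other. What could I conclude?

Consider what a resting egg goes through. It sits in cold mud for a month, dries for a week and is then flooded, much as it might between rice seasons. Dormant eggs tolerate this well, and 90 g of sediment will soon supply ions to the distilled water. Some eggs will stay dormant, but both fields get the same cues. Any pesticide residue travels with the sediment, as it would into the pond.

Once hatched, an animal waits up to six days for your filter. It may feed, die or, if it is a rotifer or a fast cladoceran such as Moina, reproduce. Your counts could therefore include some daughters. To create the whole contrast, this would have to shift the ratio of cladocerans to other animals nearly fourfold between fields. With shared species, unfed cultures and repeated removal, I think that is less likely than a real difference in emergence. Look for egg-bearing females and isolated rotifer blooms, and collect more often if they appear.

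Neighboring stations may also resemble one another because eggs settle in patches. That would matter if you sampled one corner, but ten stations spread over 2 ha lie roughly 45 m apart and cover each field. A single rich patch would be obvious in the station counts. Proximity may explain the shared species, but it doesn't undermine a comparison of these particular fields.

Provided the contrast runs across stations and the blanks are empty, you can conclude that the two sediments supply largely the same species in different proportions, with cladocerans about three times as well represented from the untreated field. That makes it the better candidate for a cladoceran-rich starting community, though you should check numbers per gram too, and the pond's later composition may change. You cannot attribute the difference to pesticides, because you have only one field under each regime, but the farm's question doesn't require that.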